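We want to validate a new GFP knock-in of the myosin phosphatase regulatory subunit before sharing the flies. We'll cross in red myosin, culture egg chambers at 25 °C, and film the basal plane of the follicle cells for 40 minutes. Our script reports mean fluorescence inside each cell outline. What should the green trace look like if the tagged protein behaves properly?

Consider what the script adds together: a small area where things happen and a much larger one around it. A change confined to one part of a pool is diluted by parts that stay put, and erased by parts that move the other way. Biochemists see the first effect with the kinase Akt. It binds so few copies of a target complex that a large change in those copies is invisible when all are measured together.

For you, the responsive minority is the area under the myosin patch. Expect a nearly flat green trace even from a perfect tag, which could lead you to discard a good stock, or to pass a tag that fails to respond.

What is known for this tissue is that phosphatase gathers at the patch during pulses with little change in the cell-wide basal level, so gains and losses offset each other within your outline. Add a small box inside the half-maximum contour of the time-averaged myosin patch, placed without consulting the green channel. Export both box and outline means. A faithful tag should oscillate in the box every six to seven minutes, about a minute behind myosin, while the outline stays almost level.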